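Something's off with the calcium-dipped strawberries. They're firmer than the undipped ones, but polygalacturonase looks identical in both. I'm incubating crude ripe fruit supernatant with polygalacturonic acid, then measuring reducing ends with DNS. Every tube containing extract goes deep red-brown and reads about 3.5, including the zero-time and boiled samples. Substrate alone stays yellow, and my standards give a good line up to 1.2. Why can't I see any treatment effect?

Sugar from the fruit is almost certainly swamping your assay. Ripe strawberries contain roughly 4 to 5% glucose plus fructose, which react with DNS, hence the colour in your zero-time and boiled tubes. At 3.5 you are also far beyond your standards and near the instrument's limit, so any difference is invisible. Dilution alone won't help, as it shrinks the small enzyme signal too.

To confirm, run extract without substrate before and after desalting. The colour should largely disappear. Then I'd change the method as follows:

1. Wash out the sugars first. Homogenise about 5 g of fruit in 15 mL of cold 50 mM sodium acetate, pH 5.5, with 1% PVPP. Spin and wash the pellet two or three times, since much of the enzyme stays wall-bound.
2. Extract the pellet in the same buffer with 1 M NaCl for two to three hours at 4°C, then spin.
3. Desalt that supernatant on Sephadex G-25 or dialyse it overnight. This also removes free calcium from the dip, which can gel the substrate. Your existing extracts can be cleaned up this way too.
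4. Incubate with 0.2% polygalacturonic acid at pH 5 to 5.5 and 37°C, sampling at 0, 2, 6 and 16 hours to find the linear range. Filter-sterilise for long incubations.
5. Subtract a boiled blank for each extract, use galacturonic acid standards, and include commercial pectinase as a positive control. Keep readings below 1.2.

Strawberry polygalacturonase activity is low, so if the blanks are clean but the signal is weak, concentrate the extract or switch to the more sensitive 2-cyanoacetamide assay.

You may still find no treatment effect. Calcium firms fruit largely by cross-linking pectin directly, which needs no change in extractable enzyme. Comparing water-soluble and chelator-soluble pectin would test that, with a shift towards the chelator-soluble fraction expected in dipped fruit.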